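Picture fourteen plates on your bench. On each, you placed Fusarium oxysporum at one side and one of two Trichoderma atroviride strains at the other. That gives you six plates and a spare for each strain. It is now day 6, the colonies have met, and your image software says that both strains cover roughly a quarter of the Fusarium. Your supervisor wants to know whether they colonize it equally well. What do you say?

Notice that every measurement was made from above. Trichoderma can enter a Fusarium colony along the agar, underneath the mycelium you see. It can also grow more thickly over the same patch. Equal coverage therefore leaves the question open, and you need to count Trichoderma DNA in the whole colony.

Keep your photographs, and note any sporulation. Cut vertical sections through the contact zone on the spares to see where the invader is. Fluorescent strains help, if you have them.

Now comes the step that matters most. Collect all the mycelium within the Fusarium outline, including the Trichoderma on top and the layer against the agar. Leave everything outside. A plug or a light scrape can miss the very growth you are after. Weigh, freeze and homogenize each harvest separately, and extract DNA from a weighed portion.

Next, run absolute qPCR with Trichoderma-specific primers. The target must have equal copy number in both strains, ideally one per genome. Confirm that Fusarium alone gives no signal, and dilute your extracts to check for inhibition. Fit Cq = a + b × log10(copies) to tenfold dilutions of a known standard. Efficiency, 10^(−1/b) − 1, should be about 90–110%.

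Each reaction holds 10^((Cq − a)/b) copies. Multiply that by the dilution factor, by elution volume over template volume, and by harvest mass over extracted mass. Use this total, because Trichoderma's share of the DNA also rises when Fusarium declines. Compare log10 totals with plates as replicates. A mean difference d is a 10^d-fold change.

Could you just correct the photographs? No, the error varies with the host, and the evidence is too thin to supply a factor, so check your own sections. Finally, spores and dead cells contain DNA too, and a higher count alone proves neither killing nor protection of plants.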